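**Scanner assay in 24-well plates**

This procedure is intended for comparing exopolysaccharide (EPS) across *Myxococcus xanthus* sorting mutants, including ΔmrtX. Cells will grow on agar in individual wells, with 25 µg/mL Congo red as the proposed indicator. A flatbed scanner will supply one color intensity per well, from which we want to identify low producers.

1. Substitute 20 µg/mL trypan blue. The proposed Congo red dose suppresses ΔmrtX more than its parent, though other stains show no EPS defect, and a color value cannot distinguish fewer cells from less EPS.
2. Pair every well with an equally inoculated dye-free well, because trypan blue cannot be assumed harmless. Include the parent and ΔpilA as positive and negative references.
3. Inspect growth after five days at 33°C, before scanning. Withhold scores from unequal pairs and try less dye, which may weaken contrast.
4. Classify the remaining wells against the references. Staining stays qualitative even when digitized, so normal color means no detectable defect.

Why is ΔmrtX sensitive? Its outer membrane is probably leaky, given its hypersensitivity to vancomycin, rifampin and EDTA, though not to SDS. Extra dye entry is unproven, however. Unprocessed surface proteins might instead stress the envelope and reduce tolerance without admitting more dye. Both explanations call for the same procedure, so accept scanner scores only from wells that grow like their undyed partners.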